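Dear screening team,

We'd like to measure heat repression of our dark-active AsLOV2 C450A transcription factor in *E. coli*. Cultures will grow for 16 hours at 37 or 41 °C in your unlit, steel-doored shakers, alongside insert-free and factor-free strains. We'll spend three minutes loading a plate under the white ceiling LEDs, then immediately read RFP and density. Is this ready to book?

Dear colleague,

Your samples include a mutationally silenced sensor that will meet its old stimulus, and such proteins often keep some responsiveness. For that to matter, it needs enough exposure and time to change the output. With C450A, 16 hours of blue light at about 6 W/m² suffices to turn the hybrid off, which would hide thermal switching.

Your cultures, however, make their RFP in darkness. Three minutes of room light at the end cannot appreciably change a stock of protein built up overnight.

Please book it as written. Load under normal lighting, normalise fluorescence to density, and divide the 37 °C value by the 41 °C value.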